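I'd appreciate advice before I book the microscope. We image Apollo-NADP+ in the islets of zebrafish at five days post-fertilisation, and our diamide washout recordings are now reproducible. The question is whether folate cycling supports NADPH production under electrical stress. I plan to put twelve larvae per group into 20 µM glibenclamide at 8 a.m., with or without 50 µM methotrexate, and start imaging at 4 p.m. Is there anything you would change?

What catches my eye is that your methotrexate goes in at 8 a.m. An hour's exposure inhibits folate cycling, but a whole day's can also inhibit NAD kinase. Stress seems to build a larger NADP+ pool that folate cycling then keeps reduced. Block its formation and your treated larvae may look just like vehicle controls.

Leave the glibenclamide at 8 a.m. and move methotrexate to 3 p.m. for the first fish. Offset both additions for each later fish, since every recording takes twenty minutes, and spread the groups across days. Retain your original schedule as a comparison, and add unstressed larvae with and without inhibitor.

Record five minutes of baseline, five of 10 mM diamide and ten of washout, then subtract anisotropy at minute five from that at minute twenty. Expect a negative shift with the afternoon addition that disappears with the morning one. Half-time will probably match stressed vehicle fish, so don't judge by speed alone.

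The kinase account rests on sensor behaviour. You would need direct NADP pool measurements to establish it.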